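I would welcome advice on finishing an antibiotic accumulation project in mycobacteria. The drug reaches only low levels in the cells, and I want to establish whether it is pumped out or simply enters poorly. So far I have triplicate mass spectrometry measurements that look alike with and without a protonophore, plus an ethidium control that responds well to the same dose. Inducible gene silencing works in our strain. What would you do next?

Treat both explanations as open, including export powered by protons. A responsive dye does not guarantee that the protonophore will reveal efflux of your antibiotic, so the flat result gives you no reason to prefer poor entry or ATP-driven export.

Silence candidates from several transporter families for 18–24 hours, with a non-targeting guide alongside. Keep half of each culture alive and treat the rest with 4% paraformaldehyde for an hour. Fixed cells retain gross envelope defects but cannot pump. In ethidium controls fixed at 2%, confirm that the protonophore response disappears while a known wall defect still shows.

Then quantify the antibiotic as pellet signal divided by the product of initial medium signal and optical density, correcting both signals with an internal standard. Take the silenced-to-unsilenced ratio within each half. An increase confined to living cells points to efflux, while one shared by fixed cells points to permeability.

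Finally, add back guide-resistant active or inactive transporter at comparable levels, with any operon partner. Reversal by the active form alone supports efflux. Distrust the fixed comparison if uptake or breakdown depends on metabolism.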